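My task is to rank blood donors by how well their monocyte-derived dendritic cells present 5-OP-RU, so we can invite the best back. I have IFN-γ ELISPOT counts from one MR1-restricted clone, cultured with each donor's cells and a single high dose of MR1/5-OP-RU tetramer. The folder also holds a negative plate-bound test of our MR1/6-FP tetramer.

The ranking requires these spots to reflect 5-OP-RU, and the plate-bound test cannot establish that. Given to dendritic cells at high concentrations, 6-FP tetramer can activate a clone that ignores it on plastic. This is known from just one clone, so I will check ours.

I will titrate both tetramers at matched doses with each donor's dendritic cells, comparing every 6-FP dose against cocultures without reagent and watching for an upturn at the top. Then I will rank donors at a shared dose where 5-OP-RU responses are clear but unsaturated and 6-FP stays at background.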